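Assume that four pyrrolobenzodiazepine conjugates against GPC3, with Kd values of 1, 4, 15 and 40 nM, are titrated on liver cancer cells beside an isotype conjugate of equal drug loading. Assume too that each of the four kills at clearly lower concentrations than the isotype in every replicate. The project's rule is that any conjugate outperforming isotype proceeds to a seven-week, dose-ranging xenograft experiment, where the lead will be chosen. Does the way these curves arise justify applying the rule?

A cell receives payload by two routes. At conjugate concentration C, write total delivery as T(C) + N(C), where T passes through the target and N is nonspecific. The isotype supplies N alone. A candidate therefore separates from isotype only if T becomes appreciable before N is lethal by itself.

T depends on target occupancy, roughly C/(C + Kd). As Kd rises, more conjugate is needed to reach the same occupancy, and N can kill the cells first. This is the likeliest reason that a moderate anti-GPC3 binder can resemble isotype in culture while giving superior low-dose control in mice. When a candidate that binds and internalizes fails the rule, it should thus be compared in animals with the best killer before being discarded.

That error requires a rejection, and here there is none. Even the 40 nM conjugate clearly separates from isotype. Because the rule only passes or fails candidates, their order of potency removes nobody either. Apply it as written and send all four into the planned xenografts.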